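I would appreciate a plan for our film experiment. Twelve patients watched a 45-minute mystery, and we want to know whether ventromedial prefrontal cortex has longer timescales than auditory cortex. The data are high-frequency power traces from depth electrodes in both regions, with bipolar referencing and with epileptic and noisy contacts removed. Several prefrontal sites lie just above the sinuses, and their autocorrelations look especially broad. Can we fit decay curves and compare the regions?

Fit the decay curves and compare the two regions within each patient, as you propose.

Proximity to the sinuses matters in smoothed fMRI, where distorted magnetic fields degrade the signal and slow noise can pass for a long timescale. Evidence for that is mixed, so with BOLD data you would plot decay against temporal signal-to-noise ratio, adjust for it and seek independent replication. Your measurements come from electrodes, which do not suffer susceptibility dropout, so that adjustment is unnecessary.

Compute each contact's autocorrelation from power traces extracted with identical settings, extending the lags until the curves flatten. Take the median curve for each region in each patient and fit A(t) = a·exp(−bt) + c. The time to reach 0.1 is ln[a/(0.1 − c)]/b. Flag any fit with c ≥ 0.1, and confirm that other thresholds give the same ordering.

Run a paired test with patients as the units, and report the difference with its confidence interval. Consistently later prefrontal crossings can be read as slower neural dynamics during the film.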